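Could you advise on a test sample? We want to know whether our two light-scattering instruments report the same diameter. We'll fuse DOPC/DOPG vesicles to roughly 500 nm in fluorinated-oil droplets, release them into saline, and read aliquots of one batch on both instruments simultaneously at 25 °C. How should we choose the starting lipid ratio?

You'll be recovering a mixture from a process that leaves material behind, and unequal recovery changes proportions. Ion-exchange enrichment of cartilage-type proteoglycans from aorta, for example, loses the fragments that lack charged sugar chains.

Your route is selective too. It retains DOPC about a third as well as DOPG, so a 15% DOPG mix gives more negative vesicles with roughly 35%. Anyone needing a specified composition must work back from measured retentions and verify the product.

To mislead you, though, the shift would have to differ between the things compared, and both instruments will see the same finished batch. Use an ordinary mix, such as 85:15 DOPC/DOPG, without correction, and compare the diameters.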